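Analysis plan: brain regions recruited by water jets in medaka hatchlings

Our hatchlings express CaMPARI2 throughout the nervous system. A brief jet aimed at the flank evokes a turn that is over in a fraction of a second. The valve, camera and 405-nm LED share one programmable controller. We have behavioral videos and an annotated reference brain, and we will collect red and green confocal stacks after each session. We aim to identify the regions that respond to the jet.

The main design decision is when the LED fires. Our provisional onset is 750 ms after the jet, well after the turn ends. Illuminating as soon as the movement stops assumes that convertibility peaks immediately and then decays. In practice, an onset near 250 ms tends to give weaker, more variable labeling than one at 500-750 ms, probably because calcium must accumulate and the indicator is slow to become convertible.

That guidance comes from acoustic escapes in one zebrafish line, and results differ among laboratories, so we will verify it in medaka.

1. We will name the expected sensory and reticulospinal regions in advance and confirm green expression there.
2. We will pilot onsets of 250, 500, 750 and 1,000 ms with about ten hatchlings each, following steps 3-6. The main experiment will use the onset that enriches those regions strongly and consistently.
3. Each animal will receive 100 jets about 45 s apart, each followed by one 250-ms pulse. Many short pulses give cleaner maps than a few long ones.
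4. We will measure irradiance at the dish, aiming for about 1.1 W/cm² over the 25 s of total exposure.
5. Controls will receive identical jets and light, with each pulse ending as the jet begins. This matches slow changes in behavioral state, which light alone would miss.
6. After registering the brains, we will calculate each region's red/green ratio, R, and report log2(R / median control R) per region and animal.
7. We will score the videos for habituation and confirm that both groups turn equally often, since the light is visible to fish.

If the expected regions are faint and inconsistent, we will reconsider the onset before raising the dose. If the light disrupts turning, or turns are poorly locked to the jet, we will consider pERK staining instead.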